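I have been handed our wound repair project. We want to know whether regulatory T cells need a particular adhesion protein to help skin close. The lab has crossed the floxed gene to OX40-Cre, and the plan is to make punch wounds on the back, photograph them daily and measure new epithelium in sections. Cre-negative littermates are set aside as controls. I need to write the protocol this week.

First I must confine the deletion to blood-derived cells, which means using these mice as marrow donors. OX40-Cre also recombines widely in healthy epidermis and hair follicles, the very cells that cover a wound. A slow-healing mutant could simply have defective keratinocytes, and littermates would never reveal that.

I will give irradiated, congenically marked, Cre-negative hosts either Cre-positive flox/flox marrow or Cre-positive marrow with wild-type alleles. After eight to twelve weeks I will confirm chimerism, then wound them. Surviving host regulatory cells could hide an effect, so Rag-deficient hosts are my fallback. I will also put wild-type marrow into mutant and control hosts. Delayed closure that tracks the donor implicates blood-derived cells, while a delay that tracks the host points toward skin. Purified T cell transfer can narrow a donor effect further.

The epidermal evidence rests on reporter imaging and one floxed gene, so I will measure our allele in sorted keratinocytes. If it stays intact there, the simpler littermate design may do.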